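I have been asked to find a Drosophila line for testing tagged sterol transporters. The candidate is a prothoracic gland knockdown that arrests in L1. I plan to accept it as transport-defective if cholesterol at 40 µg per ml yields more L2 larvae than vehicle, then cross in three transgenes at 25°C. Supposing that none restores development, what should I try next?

My instinct is to change the tags, but my acceptance test watches only the beginning of the process I care about. A beginning can look healthy while a later, more exacting step fails. Cytomegalovirus can bind cells normally on ice despite an inhibitor that reduces its retention in the warm, possibly because the cold assay sees only the first loose contact.

One molt could be my cold binding. Most larvae with many ecdysone enzymes reduced can reach L2 on cholesterol or 7-dehydrocholesterol, probably because more substrate gets more hormone out of what remains. I could be blaming sound transgenes for failing in a line whose transport was never the problem.

An L2 gain cannot place the defect, so I would retest the host first. I'll feed vehicle, both sterols, ecdysone and, if obtainable, 5β-ketodiol and 5β-ketotriol, with npc1a knockdown as a true supply defect. I'll record the furthest stage and compare day 5 L3 fractions against ecdysone. A sudden step would bracket the last limiting reaction, and a gradual gain would suggest pathway-wide weakness. I'll return to the tags only if cholesterol restores essentially normal development.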